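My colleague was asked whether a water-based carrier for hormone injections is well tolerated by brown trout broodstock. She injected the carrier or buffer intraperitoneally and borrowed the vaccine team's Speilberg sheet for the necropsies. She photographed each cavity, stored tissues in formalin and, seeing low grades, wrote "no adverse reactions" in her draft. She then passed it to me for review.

Her grades support only "minimal adhesions at sampling". The scale ignores pigment below grades 5–6, yet rainbow trout develop pigment without adhesions even after water-based injections. Brown trout may differ, so she should check. Using the photographs, she should grade pigment and adhesions separately as 0 (none), 1 (single), 2 (moderate) or 3 (extensive), especially around the injection-site fat. All these grades miss fibrin and fluid. She should therefore stain both groups' tissues with martius scarlet blue for fibrin, declare fluid unassessed, and record distension and fluid next time.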